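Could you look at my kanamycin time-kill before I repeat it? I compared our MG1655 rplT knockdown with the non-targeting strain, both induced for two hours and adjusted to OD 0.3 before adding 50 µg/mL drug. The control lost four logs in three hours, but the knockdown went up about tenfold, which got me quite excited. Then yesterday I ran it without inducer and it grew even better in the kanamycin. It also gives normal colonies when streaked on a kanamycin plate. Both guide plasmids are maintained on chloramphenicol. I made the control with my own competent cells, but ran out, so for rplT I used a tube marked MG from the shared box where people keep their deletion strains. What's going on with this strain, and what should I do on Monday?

Your rplT strain is almost certainly kanamycin resistant already. That tube probably held a deletion strain with a kanamycin cassette, such as a Keio allele. Tolerance would slow killing, but wouldn't give tenfold growth or normal colonies, and growing better without inducer fits relief from the knockdown.

On Monday, streak the shared cells, if any remain, on kanamycin beside verified MG1655, and run colony PCR for the cassette on your knockdown. Either way, set these data aside and rebuild both strains from one verified parent, including dCas9 if it's supplied separately. Check that both fail to grow on kanamycin, which also catches a contaminated plasmid prep.

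Then repeat with and without inducer. Real tolerance would appear as a slower, inducer-dependent decline. Warn the lab about that tube, too.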